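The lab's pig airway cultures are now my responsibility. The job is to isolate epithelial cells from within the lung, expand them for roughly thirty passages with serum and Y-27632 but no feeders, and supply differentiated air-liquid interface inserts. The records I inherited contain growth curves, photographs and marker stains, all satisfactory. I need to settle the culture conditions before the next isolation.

Those records cannot tell me whether old cultures will survive differentiation. Cells multiplied in ambient oxygen pass all these checks, yet near passage 30 their sheets nearly always lift off, regardless of the oxygen supplied afterward.

I need two settings, then. Flasks will stay at 2% O₂ from isolation, and differentiating inserts will go into ambient oxygen, still receiving Y-27632. Because little replication backs this approach, I will watch each donor's late-passage inserts for three weeks or more and confirm that resistance holds before promising anyone a supply.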